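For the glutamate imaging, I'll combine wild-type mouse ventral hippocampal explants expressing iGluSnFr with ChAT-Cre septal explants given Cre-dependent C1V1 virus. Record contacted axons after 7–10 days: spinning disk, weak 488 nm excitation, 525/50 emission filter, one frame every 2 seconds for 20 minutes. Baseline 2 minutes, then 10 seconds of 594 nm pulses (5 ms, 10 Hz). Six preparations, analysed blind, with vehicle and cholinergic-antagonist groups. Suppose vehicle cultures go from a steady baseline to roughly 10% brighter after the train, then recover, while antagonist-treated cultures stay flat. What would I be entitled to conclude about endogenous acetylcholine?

iGluSnFr sits on the outer cell surface and brightens when it binds glutamate. Here it reports extracellular glutamate at hippocampal axons. C1V1 is a red-shifted channelrhodopsin, and Cre restricts it to septal cholinergic neurons, so the 594 nm train drives those cells to release their own transmitter. Frames taken every 2 seconds follow the overall rise and fall of glutamate, without resolving single release events.

Could the light itself produce the brightening? The sensor absorbs essentially nothing at 594 nm, the 525/50 filter rejects that wavelength, and the hippocampal axons have no opsin. The train amounts to only 100 pulses, or half a second of illumination, so heating should be slight. C1V1 does absorb some 488 nm light, but those exposures are weak and unchanged throughout, and the baseline is steady. Bleaching would give a gradual decline, unlike a rise that follows the train and recovers. Most decisively, the antagonist cultures receive the same illumination and stay flat, whereas an optical artefact or direct excitation of hippocampal axons would appear in both groups. Light alone does not explain the result.

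The conclusion is therefore that acetylcholine released by stimulating septal cholinergic neurons acts through cholinergic receptors to cause a reversible rise in glutamate at the contacted hippocampal axons, most simply read as increased glutamate release. Because no agonist is added, this is an effect of endogenous acetylcholine. The block also argues against glutamate co-released from septal fibres being the direct source of the signal, since that should survive cholinergic antagonists.

The claim applies to evoked release in these co-cultures, and leaves open whether the receptors sit on the imaged axons or on intervening cells. Report the effect as roughly 10% ΔF/F, which is a fluorescence change and not a 10% change in glutamate concentration, and compare vehicle with antagonist using the six preparations as the replicates.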